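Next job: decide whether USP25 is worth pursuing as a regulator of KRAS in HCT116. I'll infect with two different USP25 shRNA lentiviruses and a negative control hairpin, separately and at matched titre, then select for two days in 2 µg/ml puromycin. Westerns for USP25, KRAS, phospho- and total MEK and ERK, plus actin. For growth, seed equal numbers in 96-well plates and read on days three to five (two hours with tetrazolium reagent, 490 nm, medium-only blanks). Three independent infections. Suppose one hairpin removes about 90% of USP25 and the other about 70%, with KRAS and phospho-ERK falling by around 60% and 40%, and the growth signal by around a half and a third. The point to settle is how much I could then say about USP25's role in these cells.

The main alternative to weigh is that the hairpins act through something other than USP25. An shRNA can silence unintended transcripts through its seed sequence, or stress cells by loading the small-RNA machinery. Your control hairpin at matched titre covers infection, selection and much of that general burden, though not sequence-specific effects. For those to explain the result, two different sequences would each have to lower KRAS, ERK phosphorylation and growth, in the same order as their USP25 knockdown. Two points do not make a dose-response curve, and slower growth alone is a common hairpin artefact, but agreement across that whole chain makes coincidence much less likely than a shared effect of USP25 loss. Provided the seeds differ, I would not let this hold up the decision.

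The tetrazolium signal also reflects metabolism per cell as well as cell number, and KRAS signalling affects both. To erase the growth finding, reducing activity per cell would have to fall by a third to a half with no change in number. Some contribution is possible, but a gap widening from day three to day five would fit slower accumulation of cells, as expected when ERK signalling falls in this KRAS-mutant line. The assay will not distinguish slower division from more death.

With those results across three infections, and actin and total MEK and ERK steady, you could reasonably say that USP25 helps maintain KRAS protein levels, downstream ERK signalling and growth in HCT116, and that it is worth pursuing. You could not yet say that it deubiquitinates KRAS directly, or that the growth defect runs entirely through KRAS. The natural next steps are rescue with hairpin-resistant wild-type versus catalytically inactive USP25, measurements of KRAS mRNA, half-life and ubiquitination, and a test of whether restoring KRAS restores growth.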